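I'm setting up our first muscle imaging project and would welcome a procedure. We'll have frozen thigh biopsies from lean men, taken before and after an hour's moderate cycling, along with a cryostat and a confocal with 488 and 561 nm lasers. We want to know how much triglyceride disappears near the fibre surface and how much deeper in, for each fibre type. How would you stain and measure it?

Because you're asking where something changes, you need more from a label than a good response overall. It must respond comparably in each place. One that misses real objects, or picks up other material along a boundary, can get the overall trend right and the geography wrong, and do so reproducibly.

Your boundary is the fibre membrane, and the traditional stain, Oil Red O, probably has both faults. It tends to place extra signal near the surface, and can show depletion only there when BODIPY 493/503 shows similar losses at the surface and deeper in. Choosing it could lead you to conclude that the deep droplets go unused.

So use BODIPY, which is the better choice on limited evidence. Put each man's paired cryosections on one slide, fix them, label fibre type and laminin, and stain for 20 minutes in darkness. Excite at 488 nm and state your emission window; 570–650 nm, although well above the green peak, is thought to favour triglyceride. Image within about a day. In at least 13 fibres per type per biopsy, separate the centre from a peripheral band, trying both 2 and 5 µm. With uniform thresholds, calculate 100 × stained area / region area, and test the region-by-time interaction.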